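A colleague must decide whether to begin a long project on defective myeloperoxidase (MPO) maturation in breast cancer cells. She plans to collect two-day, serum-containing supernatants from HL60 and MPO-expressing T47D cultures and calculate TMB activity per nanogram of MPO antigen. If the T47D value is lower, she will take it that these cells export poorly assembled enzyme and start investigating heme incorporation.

Activity per nanogram in a supernatant reflects both what the cells exported and what happened to it afterward. Even with serum present, hydrogen peroxide in the medium inactivates MPO beyond recovery, leaving its antigen measurable. Because the toll varies by line, a low T47D value could send her after an assembly defect that does not exist.

Above all, both lines need catalase during all 48 hours of conditioning, with fresh supplemented medium every 24 hours. This removes almost all of the loss. The necessary concentration is uncertain, so she should begin at 0.5 µM and go higher if values remain well short of purified MPO. A further 50 nM goes in at collection.

She should then bind the MPO to anti-MPO plates and rinse out the catalase, which would compete for peroxide, before developing with TMB. Antigen should be read in separate wells, with purified MPO calibrating both assays. I recommend pursuing the maturation project only if the gap persists with adequate protection.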